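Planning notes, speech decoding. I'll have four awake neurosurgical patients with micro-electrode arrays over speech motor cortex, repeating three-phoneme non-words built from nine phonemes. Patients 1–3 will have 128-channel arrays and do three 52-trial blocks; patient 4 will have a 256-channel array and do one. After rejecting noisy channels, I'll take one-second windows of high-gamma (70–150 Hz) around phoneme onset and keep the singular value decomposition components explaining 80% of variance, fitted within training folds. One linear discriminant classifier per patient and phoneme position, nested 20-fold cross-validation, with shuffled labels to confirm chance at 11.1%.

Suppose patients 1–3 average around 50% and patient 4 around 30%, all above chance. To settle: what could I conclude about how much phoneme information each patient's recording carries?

I could conclude that all four recordings carry phoneme information, and that patients 1–3 support about 50% accuracy with this decoder. I could not conclude that patient 4's recording carries less.

Accuracy depends on the amount of training data as well as on the signal. Patients 1–3 have 156 trials, or about 17 examples per phoneme at each position if the nine are balanced. Patient 4 has 52 trials, or about six, with only five or so in a training fold. From these the classifier must estimate nine class means and a shared covariance, probably across tens of components. With so few examples, accuracy should still be rising steeply with added trials, so an equally good recording could plausibly score 30% instead of 50%.

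Nothing in the pipeline removes that handicap. The decomposition keeps high-variance directions, which need not be informative, and doubling the channels adds features without adding examples. Cross-validation guards against optimistic scores, while shuffling only establishes chance. Patient 4's score is also imprecise, with a rough 95% interval of ±12 percentage points at each position.

To make the comparison fair, I'll repeatedly draw 52 trials from each of patients 1–3, matching patient 4's phoneme counts, and rerun the whole pipeline. I'll also decode their first blocks alone to match time on task. Everyone will get the same fold scheme, probably five stratified folds, and I'll plot accuracy against trial count.

If patients 1–3 fall to about 30%, trial number is enough to explain the gap. If they stay clearly above patient 4, that recording has less decodable information under matched conditions, although placement, signal quality and the individual patient would all remain possible causes. With only one 256-channel array, neither outcome would rank the array designs. If theatre time allows, I'll collect more blocks from patient 4.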